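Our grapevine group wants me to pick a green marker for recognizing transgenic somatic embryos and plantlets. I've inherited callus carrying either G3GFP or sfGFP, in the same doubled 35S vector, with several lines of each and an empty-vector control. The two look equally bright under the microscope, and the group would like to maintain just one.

I can't choose until they differentiate. In cotton, these two match in callus, yet G3GFP pales in somatic embryos while sfGFP stays strong under the same promoter. Grapevine may behave differently, since G3GFP works in some other crops. I'll regenerate both sets, image callus, stage-matched embryos and plantlets at unchanged settings, subtract the empty-vector signal, and track the G3GFP-to-sfGFP ratio. A decline across lines would point to the protein, while both dimming would send me to the promoter or tissue. I'll keep whichever stays easy to see.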